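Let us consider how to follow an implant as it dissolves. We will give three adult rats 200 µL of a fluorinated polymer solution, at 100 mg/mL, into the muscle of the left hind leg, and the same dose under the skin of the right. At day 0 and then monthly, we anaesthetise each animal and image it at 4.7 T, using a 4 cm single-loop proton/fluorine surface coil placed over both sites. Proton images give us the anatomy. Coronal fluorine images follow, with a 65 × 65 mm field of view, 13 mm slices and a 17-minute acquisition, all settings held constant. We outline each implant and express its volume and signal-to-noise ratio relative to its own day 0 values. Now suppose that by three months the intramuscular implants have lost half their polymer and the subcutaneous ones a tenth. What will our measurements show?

If I imagine getting the wrong answer despite good anatomical images and identical settings, the step I would suspect is replacing the coil each month. Normalising to day 0 cancels a fixed sensitivity difference between sites, but it cannot cancel a change in position.

How large could that be? For a loop of 2 cm radius, I estimate that moving an implant from 10 to 12 mm deep reduces receive sensitivity by roughly 12%, with flip-angle changes and lateral shifts adding some uncertainty. Placement on the same landmarks might therefore give errors of roughly 10 to 20%. That could hide a loss of a tenth. To erase the difference between sites, though, the intramuscular implants would need to gain about 80% in sensitivity relative to the subcutaneous ones, consistently across animals. That is unlikely, and the proton images should reveal such a large displacement.

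I also wonder how literally I can take volume. A 13 mm slice is probably thicker than either implant, so the outline mostly measures its footprint, while thinning appears as lower signal per pixel. Polymer loss can therefore be shared between apparent volume and signal-to-noise ratio, and neither has to halve on its own. This affects the numbers without reversing the comparison. With 20 mg of polymer initially concentrated in each depot, a well-visible implant should remain detectable after losing half.

I expect the measurements to show clearly faster loss from muscle, through falling signal-to-noise ratio, shrinking apparent volume or both. Provided the remaining polymer relaxes similarly, the product of the two should be roughly half its day 0 value in muscle and roughly nine tenths under the skin. The intramuscular decline should be evident, while the subcutaneous implants may look essentially unchanged.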